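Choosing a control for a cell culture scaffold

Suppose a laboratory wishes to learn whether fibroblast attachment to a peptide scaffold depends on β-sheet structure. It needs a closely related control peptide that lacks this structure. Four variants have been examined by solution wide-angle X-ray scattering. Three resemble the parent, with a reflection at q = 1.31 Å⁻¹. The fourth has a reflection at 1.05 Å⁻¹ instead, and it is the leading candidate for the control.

A control chosen on this evidence may itself consist of β-sheet fibrils. Equal attachment would then be misread as showing that sheets do not matter. Diffraction reports on the complete lattice, and strands packed obliquely can retain their normal separation without producing the normal reflection. Qualify the candidate as follows.

1. Convert positions to spacings with d = 2π/q. The parent gives 4.8 Å and the candidate gives 6.0 Å, which demonstrates a difference in packing. The latter may represent lamination, meaning the stacking of sheets. Falling short of the typical 8–12 Å does not disqualify it.

2. Establish the conformation by infrared spectroscopy, which carries the most weight in this decision. Exchange out trifluoroacetate, which absorbs in the amide I region, and work in D₂O. Reproduce the scattering sample's concentration, acidity, counterion and age, because assemblies can rearrange over days. A strong, narrow band near 1620 cm⁻¹ indicates β-sheets, and some disorder near 1650 cm⁻¹ may accompany it.

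3. Search for fibrils with cryo-electron microscopy and small-angle scattering. A peptide that fails to assemble should show no fibrils and very little scattering, as well as no β-sheet band.

4. Fit any fibril small-angle data to an elliptical cylinder and calculate the cross-sectional area, πab, from the semiaxes a and b. An area larger than the parent's supports altered packing, as do bundling, phase separation and a sharp peak at a spacing of roughly 2 nm.

5. Make the selection. If spectroscopy and imaging reveal β-sheet fibrils, classify the variant as differently packed and find another control. If the β-sheet band is absent, it remains a candidate and other conformations should be considered, since a 6 Å peak proves no particular structure.

This behavior is documented for only a few peptide families. Oblique packing and the lamination assignment remain proposals, which diffraction from aligned fibrils could test.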